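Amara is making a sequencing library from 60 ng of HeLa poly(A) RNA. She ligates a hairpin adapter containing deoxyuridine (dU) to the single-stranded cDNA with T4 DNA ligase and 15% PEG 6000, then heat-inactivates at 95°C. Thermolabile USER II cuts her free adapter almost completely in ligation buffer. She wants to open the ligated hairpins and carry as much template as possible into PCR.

**1. What should she do first?**
She should column-purify the ligation, elute in 16 µL water, add 2 µL each of 10× CutSmart and USER II (1 U/µL), and incubate at 37°C for 15 minutes.

**2. Why not add enzyme directly?**
Free adapter is a misleading control. In the completed, heated reaction, only about a tenth of ligated product opens, and closed hairpins amplify poorly.

**3. Is cleanup worth the loss?**
Yes. It costs roughly a tenth, possibly more with trace material, but most remaining hairpins open, giving about eightfold more template.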